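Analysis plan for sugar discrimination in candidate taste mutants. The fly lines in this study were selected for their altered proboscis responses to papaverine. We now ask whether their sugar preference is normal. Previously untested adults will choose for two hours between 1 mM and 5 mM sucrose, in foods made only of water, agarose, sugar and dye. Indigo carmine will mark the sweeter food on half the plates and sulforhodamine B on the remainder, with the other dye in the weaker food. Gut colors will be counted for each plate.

Both dye assignments will enter the analysis. A fixed assignment is needed when a food contains papaverine, which reduces the visibility of indigo carmine over time and can hide feeding. Here papaverine served only to select the lines. Neither the foods nor the tested flies are exposed to it, so the standard swap is appropriate and will cancel dye preference.

Participation will be the number of colored flies divided by the total, with uncolored flies treated as unfed. We will report it for every line and exclude plates below 50% from preference estimates.

For each remaining plate, the index will be (5 mM only − 1 mM only)/(all colored flies), with purple flies included in the denominator. Positive values will indicate a preference for the sweeter food.

Each line's estimate will be the equally weighted mean of its two dye assignments. Lines will be compared with the background strain using plates as replicates, and differences will be reported with confidence intervals adjusted for multiple comparisons.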